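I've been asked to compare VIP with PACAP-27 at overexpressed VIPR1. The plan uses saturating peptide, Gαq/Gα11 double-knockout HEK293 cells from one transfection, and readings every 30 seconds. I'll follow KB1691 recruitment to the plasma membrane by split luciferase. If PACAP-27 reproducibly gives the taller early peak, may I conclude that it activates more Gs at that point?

I'd be naming a protein from one sensor's response, and that makes me pause. Whenever a supposedly exclusive marker has another source, the intended one gets too much credit. KB1691 and Nb37 do have another: in ordinary HEK293 cells, VIPR1 drives a brief Gq/11-dependent signal at the plasma membrane. Isolating Gs there takes a 30-minute pretreatment with 1 µM YM-254890, maintained during the read.

But that extra signal needs Gαq or Gα11, and my cells have neither. The inhibitor would have nothing to remove, and neither peptide can gain an advantage by that route.

I'll go ahead as planned, dividing each well by its baseline and subtracting the vehicle trace. A taller PACAP-27 peak would support greater early Gs activation at the plasma membrane of these cells.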